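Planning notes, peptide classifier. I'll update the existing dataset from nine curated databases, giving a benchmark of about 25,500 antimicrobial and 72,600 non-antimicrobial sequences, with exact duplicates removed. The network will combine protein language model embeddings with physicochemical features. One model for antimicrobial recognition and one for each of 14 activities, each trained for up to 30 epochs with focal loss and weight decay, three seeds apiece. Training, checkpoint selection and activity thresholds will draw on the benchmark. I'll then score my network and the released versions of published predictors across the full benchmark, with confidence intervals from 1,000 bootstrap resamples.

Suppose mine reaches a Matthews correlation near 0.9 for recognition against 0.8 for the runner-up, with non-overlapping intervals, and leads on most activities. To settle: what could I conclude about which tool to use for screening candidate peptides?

I need to trace what else the benchmark does besides supplying a score. It fits my weights, chooses my checkpoints and sets my thresholds, so scoring across all of it tests my network largely on answers it has already seen. The released predictors probably saw some of these peptides too, but fewer of the new entries, and they weren't tuned to my labels.

Could that asymmetry be worth 0.1 in Matthews correlation? At this class balance, the gap corresponds to roughly four percentage points of accuracy. A network trained on rich embeddings for up to 30 epochs could easily gain that much on its training data. Weight decay won't prevent it, and focal loss concentrates effort on hard examples, including mislabelled ones that can only be memorised. The rare activities are most exposed.

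The data preparation adds to this. Removing exact duplicates leaves homologues, truncations and single-residue variants, so even a random holdout would be flattering. My negatives also teach the network how I selected them, through length, composition or source, while competitors learned different conventions. Neither advantage need carry over to real candidates.

The bootstrap can't rescue the comparison, because every resample carries the same leakage. With about 98,000 sequences, I'll get narrow intervals around a biased score, and all three seeds will share that bias.

So I could conclude only that my network fits its own development data better, which doesn't tell me which tool to screen with. I expect its lead to shrink on new peptides, and it could vanish or reverse. I'll split by sequence cluster, choose checkpoints and thresholds on validation data, and score once on untouched clusters that are also absent from the competitors' training sets. Using length-matched, ideally experimentally inactive negatives, I'll then choose by precision among as many top-ranked candidates as I can afford to synthesise.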